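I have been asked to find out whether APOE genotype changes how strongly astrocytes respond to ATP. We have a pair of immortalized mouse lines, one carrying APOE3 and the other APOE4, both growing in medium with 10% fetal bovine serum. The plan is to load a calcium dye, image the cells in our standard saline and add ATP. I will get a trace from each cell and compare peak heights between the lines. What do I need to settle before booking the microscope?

The bath has to change. Within 2-5 minutes of losing serum, APOE3 cells raise their ATP peaks to the APOE4 level, while APOE4 peaks stay put. My washes alone would take that long. I would end up calling the lines identical, although APOE4 peaks are about 2.5 times as high in serum.

So I will record in DMEM with 10% fetal bovine serum, choosing the usual phenol-red-free version at pH 7.4. After loading, I will wash three times in it and leave the cells there for 20-30 minutes to de-esterify the dye. Then I will take a baseline, apply 100 µM ATP and measure the peak rise above rest.

Lipid withdrawal deserves its own condition, since it is the lipoprotein fraction that holds APOE3 peaks down. Sister coverslips will get five minutes in saline, and some will return to complete serum for five minutes as a reversal control.

For the main comparison, I am making one batch of serum-containing medium and using it for every wash, the perfusate and the ATP solution.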